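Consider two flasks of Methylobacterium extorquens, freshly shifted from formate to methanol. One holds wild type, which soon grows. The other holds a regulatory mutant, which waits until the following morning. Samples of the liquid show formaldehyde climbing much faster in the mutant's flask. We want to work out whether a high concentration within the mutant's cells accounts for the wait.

In a simple model, net release per cell is k × (Cin − Cout), where k describes ease of escape and the C terms are concentrations inside and outside. Raising either Cin or k speeds release. Either could also delay growth, through poisoning or lost carbon respectively. Thus severalfold higher external formaldehyde can accompany a lag in viable cells with normal Cin, and we must measure Cin separately.

A pellet of N cells, each of volume v, contains Cin × N × v. Bead-beating it in buffer volume V gives a lysate concentration L, which the Purpald assay measures at 550 nm against standards. Conservation of formaldehyde gives:

Cin = L × V ÷ (N × v).

Because N × v is tiny, inoculate near OD600 0.2, harvest 5 mL, and keep V small. Estimate v microscopically. Residual medium contributes its volume × Cout, so remove it thoroughly.

Wild type also spikes briefly, so sample both flasks every two to three hours, counting colonies each time. Excess Cin with declining counts supports poisoning, while normal Cin with steady counts points toward leakage. Neither establishes causation.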